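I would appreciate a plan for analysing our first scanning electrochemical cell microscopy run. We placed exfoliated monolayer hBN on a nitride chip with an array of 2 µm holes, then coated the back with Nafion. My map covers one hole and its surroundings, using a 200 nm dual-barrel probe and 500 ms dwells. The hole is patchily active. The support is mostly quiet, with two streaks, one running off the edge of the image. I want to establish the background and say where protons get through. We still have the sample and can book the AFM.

First find out whether those streaks follow wrinkles that lead to holes. A wrinkle leaves a cavity under the hBN. If it reaches a Nafion-backed hole, protons can cross the monolayer above intact nitride and continue along the cavity, probably in trapped water. Averaging the whole support would then inflate your background, and deleting the streaks as leaks would discard real transport.

1. Confirm that the scanned region is monolayer throughout.
2. Record AFM height and adhesion on the coated sample, since coating creates wrinkles. Look for ridges a few nanometres high and tens of nanometres wide. Include the neighbouring holes, because one of them may feed the streak that leaves your image.
3. Rebuild the current map from the final 100 ms of each dwell. Check that the barrel-to-barrel current indicates similar wetting on active and quiet pixels.
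4. Overlay the maps and follow each streak. A match to a ridge that reaches a hole supports channel transport. The streak will look about as wide as your meniscus, much broader than the ridge. Where there is no connection, investigate leakage or damage.
5. Calculate the background from flat supported pixels well clear of wrinkles and rims. Expect around 10 fA.
6. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless areas over the hole. Wrinkles over holes can carry several times the featureless current, and strained rims are also active, so bright patches need not be defects.
7. Verify that bare Nafion gives much more current and thick hBN gives none.

Evidence for conduction along supported wrinkles is still sparse. The water is inferred, and no typical current or range is established, so let your overlay decide how you describe each streak.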